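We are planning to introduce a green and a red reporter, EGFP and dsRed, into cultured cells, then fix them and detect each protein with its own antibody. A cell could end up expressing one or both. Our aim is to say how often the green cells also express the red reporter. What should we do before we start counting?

First stain EGFP-only cells with your entire antibody set, and image them at your experimental settings, alongside dsRed-only cells treated identically. One goat anti-EGFP and rabbit anti-RFP combination makes EGFP-only cells double-positive, apparently through the anti-RFP binding EGFP, so a straight count can invent co-expression. The dsRed cells stay red-only and will not alert you. If your EGFP-only cells turn red, switch combinations and test the whole new set. Begin counting when those cells show no red and the dsRed-only cells are cleanly detected.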